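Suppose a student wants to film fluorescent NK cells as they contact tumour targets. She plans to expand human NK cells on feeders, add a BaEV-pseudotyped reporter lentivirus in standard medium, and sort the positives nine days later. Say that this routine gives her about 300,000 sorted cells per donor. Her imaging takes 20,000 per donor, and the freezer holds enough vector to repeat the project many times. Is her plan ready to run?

A sorted yield comes from three things: how many live cells there are at harvest, what fraction carry the reporter, and how many of those the sorter recovers. With primary NK cells, the fraction is often the weak link, and it responds poorly to extra vector.

That becomes a problem when vector is scarce or the experiment needs more modified cells than the culture supplies. In those circumstances, you would thicken the medium to 3 centipoise with methylcellulose for the 24-hour transduction. In small cultures of feeder-expanded NK cells, that raises BaEV transduction roughly five- to eightfold.

Now look at her numbers. She needs 20,000 cells and gets fifteen times as many. She sorts them, so the untransduced cells are removed before imaging, and she has no reason to economise on vector. A higher transduction rate would simply leave her with more cells that she never films. Her plan is ready, and she should transduce in standard medium, sort on day nine and book the microscope.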